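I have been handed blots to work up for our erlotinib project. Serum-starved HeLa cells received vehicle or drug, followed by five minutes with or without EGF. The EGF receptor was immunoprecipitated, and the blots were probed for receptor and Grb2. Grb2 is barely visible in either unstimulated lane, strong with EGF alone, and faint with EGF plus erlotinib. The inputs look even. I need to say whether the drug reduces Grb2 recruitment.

My first question is what EGF does to this pair on its own. When a stimulus takes a complex apart, an inhibitor can prevent the separation and leave more complex than vehicle does. CGS9343B can do that to calmodulin and KSR1 in overexpressing cells, where a stronger band is easily mistaken for tighter binding.

Here, though, the unstimulated lanes hold almost no Grb2, and EGF brings it in. The stimulus builds this complex, so there is no release for erlotinib to block. I can read the weaker band in the ordinary way.

I will subtract background, divide Grb2 by precipitated receptor in each lane, and set EGF plus vehicle to 1. The resting signal is too close to background to make a useful reference. I will then compare drug with vehicle across at least three independent experiments, using unsaturated exposures. If the decrease holds, I will report that erlotinib reduces EGF-induced Grb2 recruitment, as expected when the receptor cannot phosphorylate its docking sites.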